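When something disappears from a solution, where has it gone? A hydroponic grower may assume that vanished manganese is in the crop. Yet much of it never enters the plants, possibly because it precipitates or microbes oxidise it, and uptake comes out far too high.

A tester who stirs a polymer with sewage sludge may assume that vanished carbon has been eaten. Oxygen consumption can tell a much smaller story, probably because fragments cling to the sludge or glass. Both people have assigned to one route the traffic of several.

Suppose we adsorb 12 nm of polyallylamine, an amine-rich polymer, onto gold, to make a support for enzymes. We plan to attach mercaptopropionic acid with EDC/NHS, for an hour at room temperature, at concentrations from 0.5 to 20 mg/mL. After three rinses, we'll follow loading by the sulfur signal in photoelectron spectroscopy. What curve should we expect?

We are counting arrivals this time, but again there are two routes. Coupling to polymer is our uptake or digestion, and binding to gold is our side route. Sulfur could keep rising after grafting has stopped, tempting us towards the strongest solution.

With ultrathin chitosan on gold, that side route also does harm. Excess thiol appears to take the film's place on the metal, so a surge in sulfur may mean the coating is leaving. For polyallylamine that's only a suspicion, but it means we must check that the polymer is still there.

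Measure dry thickness and the gold signal at every concentration, alongside a buffer-only control. If the film is detaching, thickness should fall as gold rises. In chitosan those changes come before gold-bound sulfur is detectable at 162 eV, so a missing peak clears nothing. Eliminate conditions with either film loss or that peak. Only then look at thiol and disulfide sulfur, near 164 eV, and choose the lowest concentration where it flattens.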